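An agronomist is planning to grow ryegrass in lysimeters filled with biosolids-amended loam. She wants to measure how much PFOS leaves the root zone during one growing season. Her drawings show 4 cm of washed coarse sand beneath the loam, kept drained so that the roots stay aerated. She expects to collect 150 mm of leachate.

PFOS reaches a collection bottle only after loading the air-water interfaces along its path, including those in drained sand.

At concentration C, a unit volume of sand holds θC in water and KAC at interfaces. Here θ is water content, K is the interfacial partition coefficient and A is interfacial area per volume. A bed of thickness L therefore stores LC(θ + KA) per unit area. Drainage depth D delivers DC, so breakthrough requires D = L(θ + KA).

Estimate θ from the retention curve, flow and outlet condition. The work of draining creates the interfaces, giving A = (ρg/γ)∫h dθ from θ to saturation, with water density ρ, gravity g, surface tension γ and suction head h.

Taking A = 43 cm⁻¹ and K = 0.15 cm for dilute PFOS gives roughly 65 mm per centimetre, uncertain severalfold. Her bed needs 260 mm and could hide most of the season's leaching.

She should keep D below about 15 mm, which in practice means trying stainless mesh over a perforated plate. That support is untested, so she should compare PFOS and conservative tracer breakthrough under unsaturated flow. At harvest, she should extract any underlayer with its pore water and count that PFOS as leached.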